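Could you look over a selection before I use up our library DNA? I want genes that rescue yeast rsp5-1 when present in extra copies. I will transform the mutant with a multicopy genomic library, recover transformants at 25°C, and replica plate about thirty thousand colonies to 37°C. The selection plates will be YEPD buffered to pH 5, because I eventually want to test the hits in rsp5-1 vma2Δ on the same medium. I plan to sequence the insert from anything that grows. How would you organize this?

Change the selection medium before you transform. The rsp5-1 mutant grows at 37°C on pH 5 YEPD without any rescuing gene, so expect colonies regardless of what their plasmids carry. The medium might preserve a little ligase activity, or it might reduce how much the cell needs.

1. Establish a restrictive condition. Spot ten-fold dilutions of your mutant and wild type, both carrying empty vector, on unbuffered YEPD and on YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate. Include your own buffer recipe if it differs, as it could behave differently. Incubate at 25°C and 37°C for at least three days, and as long as you would run the selection. Mutant growth at 37°C only on buffered plates tells you that the medium is responsible and your strain has not reverted.

2. Pilot the replica plating on unbuffered YEPD at 37°C. Empty-vector transformants should fail, and those carrying an RSP5 plasmid should grow. Use that condition for the library.

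3. Recover candidate plasmids and retransform fresh rsp5-1 cells. Sequence those that rescue again beside the empty-vector control.

4. Return to pH 5 for the vma2Δ work. The double mutant grows very poorly there at 37°C, which leaves room to see rescue. Isolate independent double-mutant spores at 25°C and introduce each hit or empty vector. Spot them beside wild type and both single mutants on the same plates at both temperatures, and judge them against the growth those singles actually show, which may fall short of wild type.

5. Before claiming that a hit restores Rsp5 function, measure ubiquitination of a relevant substrate, shifting the controls in parallel. Colony formation alone cannot establish that.

Pour both media this week, and commit the library to unbuffered plates as soon as the empty-vector control fails on them at 37°C.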